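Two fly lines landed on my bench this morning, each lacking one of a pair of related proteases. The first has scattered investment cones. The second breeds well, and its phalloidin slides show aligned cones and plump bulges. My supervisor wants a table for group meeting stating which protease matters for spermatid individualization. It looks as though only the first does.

I have to enter the second as unresolved. Working cysts can keep a male fertile, and aligned cones can pass through cysts that never separate. Even failure in roughly half could hide this way, though I have no good estimate of how often it does.

To settle it, I will book transmission electron microscopy on testis cross-sections from several two- to four-day-old mutants and matched controls. I will score only central cysts with differentiated mitochondria and a dark major derivative, checking in controls how often these are still unfinished.

For each cyst, counted once, I will ask whether every spermatid has its own membrane. Then I will separately ask whether cytoplasm remains, since enclosure does not guarantee clearance. Both per-male fractions must match controls within a margin I fix today. A clean set of n cysts only bounds failure near 3/n at 95% confidence, assuming independence.

Any defect sends me back to check earlier development. A double mutant could then test whether the proteases overlap.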